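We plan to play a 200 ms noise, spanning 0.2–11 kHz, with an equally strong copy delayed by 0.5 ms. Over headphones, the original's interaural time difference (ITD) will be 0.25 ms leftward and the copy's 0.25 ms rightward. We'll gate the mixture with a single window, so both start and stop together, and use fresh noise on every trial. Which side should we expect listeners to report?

With a shared onset, the judgment rests on a sustained mixture, which invites you to describe it by long-term averages. But an average treats every instant alike, and an observer need not. Fluctuations that cancel on paper can leave a bias if those in one direction coincide with the moments that count most.

In your mixture, average interaural phase favors neither side. That seems to leave the decision to levels at 500–750 Hz, which favor the right by roughly 8 dB or more. You would predict right, and might then mistake good data for swapped channels.

Expect mostly left. Level differences carry the image to the lag when they agree across frequency, as they would at a 0.25 ms delay. At yours they alternate, and the lead dominates even without an earlier onset. The likely reason is that cochlear filtering gives noise deep envelope fluctuations. Momentary ITDs tend to favor the lead during rises and the lag during falls, and listeners probably emphasize the rises, though that mechanism is unproven.

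To measure what the overlap contributes, interleave trials made from two independent noises, keeping the same gating and ITDs. Subtract the proportion of left responses on those trials from the proportion with identical noises. The difference should be positive, in favor of the lead.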